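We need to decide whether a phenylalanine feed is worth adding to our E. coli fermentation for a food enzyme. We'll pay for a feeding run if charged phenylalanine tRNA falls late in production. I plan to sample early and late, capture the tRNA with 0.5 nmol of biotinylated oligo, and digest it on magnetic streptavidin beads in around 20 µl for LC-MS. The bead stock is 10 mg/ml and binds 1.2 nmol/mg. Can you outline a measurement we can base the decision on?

Your decision rests on the late-to-early ratio, so both samples must be recovered alike. Begin with 50 µl of bead stock per capture. That is 0.5 mg, rated for 0.6 nmol, and just covers your oligo.

Don't try to rescue a faint late sample with 100 µl. Twice the beads means roughly 60% less signal, enough to mimic a phenylalanine shortage and trigger a needless feeding run. Add RNA instead, at both time points. Moving from 250 to 500 µg yields about 75% more signal, although further gains aren't established.

The bead penalty is known for your tRNA on just one product, so first run replicate portions of one RNA preparation with 50 and 100 µl of your stock. Record the supernatant volumes and add internal standard to equal aliquots. Divide the summed 2′ and 3′ areas by the standard's area, then multiply by supernatant volume over aliquot volume.

Lock in the better bead amount and one RNA input. Fund the feeding run if the late signal is still consistently lower across replicate fermentations.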